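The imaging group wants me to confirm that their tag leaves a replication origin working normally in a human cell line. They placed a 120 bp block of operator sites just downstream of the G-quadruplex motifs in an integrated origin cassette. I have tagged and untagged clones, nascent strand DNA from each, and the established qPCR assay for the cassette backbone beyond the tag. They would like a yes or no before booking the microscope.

The routine choice would be to run the established assay on both lines, but the tag has pushed its target 120 bp further from the motifs. Even long nascent strands give a peaked signal, so I could blame a harmless tag for a drop caused by sampling further out. Shifts under 200 bp can matter about twofold, though the evidence is slim and comes from deletion in chicken cells.

I will therefore fix the distance, D, from the last required G-quadruplex's 3′ end to the amplicon midpoint, counting downstream along the G-rich strand. With L bp before the backbone, the midpoint belongs D − L bp into it. For D = 330 and L = 130 or 250, that means 200 bp for untagged clones and 80 bp for tagged ones, within about 20 bp.

I will calibrate on each line's genomic DNA, normalise to a strong endogenous origin with copy number considered, and check background 5 kb away. Then I will plot all usable pairs against distance for two clones each. Overlap suggests unchanged strength, whereas a shifted or broader profile rules out a one-amplicon verdict.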